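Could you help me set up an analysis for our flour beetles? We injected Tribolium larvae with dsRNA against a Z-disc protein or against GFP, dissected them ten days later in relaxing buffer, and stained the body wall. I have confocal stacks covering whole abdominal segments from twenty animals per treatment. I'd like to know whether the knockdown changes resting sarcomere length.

Start by measuring the fibres themselves. Your animals share an age, but the knockdown may have slowed their growth. In Drosophila, sarcomere length rises with body size within an instar, so raw treatment means can confuse stunting with a structural defect. Findings vary between laboratories, and you will have to test this in beetles.

1. Choose one muscle you can identify in every animal. Record its end-to-end length and sarcomere spacing, using consistently pinned preparations because stretching inflates both.
2. Graph spacing against fibre length for each treatment. The slope times the gap in mean fibre length approximates your bias.
3. Set a fibre-length range covered by both treatments before comparing them. Fly work has used 400–500 µm, but derive your own.
4. Compare one mean per larva from that range, verify that fibre lengths are similar, and report what you dropped. If the knockdown might contract the fibres, show the unrestricted comparison too.

Finally, look at body shape and movement. In flies, the squat Tubby marker shortens sarcomeres and muscle inactivity can lengthen them, so sluggish beetles could show an indirect effect.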